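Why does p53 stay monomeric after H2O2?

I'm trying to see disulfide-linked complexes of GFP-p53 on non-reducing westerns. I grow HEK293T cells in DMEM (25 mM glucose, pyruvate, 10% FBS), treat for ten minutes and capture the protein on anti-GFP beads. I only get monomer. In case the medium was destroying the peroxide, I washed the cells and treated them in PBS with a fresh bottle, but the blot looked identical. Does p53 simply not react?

The detail that stands out is the 25 mM glucose in your growth medium. Your PBS wash removed external scavengers, but the cells had still been raised on plentiful sugar. Such cells can show virtually no p53 complexes after a bolus. The suspected reason, not directly demonstrated, is an NADPH supply that lets them undo disulfides very quickly.

Move a flask to 5.6 mM glucose DMEM ahead of the experiment, and use that medium for the peroxide treatment too. Pilot the lead time from overnight to several days. Carry your old culture along for comparison, and leave a dish of each untreated to catch oxidation from low glucose alone. Diamide at 200 µM for 15 minutes makes a useful benchmark, which peroxide may now roughly match.

Before bead capture, give the intact cells 100 mM N-ethylmaleimide in PBS (five minutes, 37°C), then lyse in buffer containing 100 mM iodoacetamide. Real complexes run as distinct heavy bands that reductant returns to monomer.

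This advice rests on sparse data from tagged p53, so don't skip the side-by-side comparison.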